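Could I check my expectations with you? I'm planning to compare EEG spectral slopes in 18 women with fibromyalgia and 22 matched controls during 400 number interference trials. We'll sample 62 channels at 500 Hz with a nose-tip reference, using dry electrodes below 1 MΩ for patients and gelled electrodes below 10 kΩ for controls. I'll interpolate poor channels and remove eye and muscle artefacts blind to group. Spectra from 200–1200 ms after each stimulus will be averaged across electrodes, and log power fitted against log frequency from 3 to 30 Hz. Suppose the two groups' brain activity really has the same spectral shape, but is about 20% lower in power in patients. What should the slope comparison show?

A uniform 20% power reduction would lower your log spectrum by about 0.1 log units without changing its slope. But suppose you found a convincing slope difference, with blinded cleaning and channel checks all looking fine. Working backwards, the step those checks cannot see is acquisition, because every patient has dry electrodes and every control has gelled ones, with impedance limits a hundredfold apart.

Electrode noise adds to brain power, so it matters most where the brain signal is weakest, near 30 Hz. As a rough estimate, a 1 MΩ resistive contact produces 0.02 µV²/Hz of thermal noise, against perhaps a few tenths of a µV²/Hz of EEG there. Your contacts may be below that limit, but dry interfaces generally add further noise beyond the thermal minimum. Your fit spans only one decade, so adding 10–25% at the top and little at the bottom flattens the slope by roughly 0.05–0.1. That is plausible here and large enough to be read as a clinical effect. Lower brain power in patients makes the same noise count for more.

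Unstable dry contacts also produce drift and movement noise, which could raise the 3–5 Hz end and steepen the fit, but you can't rely on the two effects cancelling. Averaging power across trials and electrodes preserves both biases, and interpolation only catches channels that stand out from their neighbours.

I would expect an artefactual slope difference, most likely flatter in patients, which could be mistaken for greater neural noise or altered excitation–inhibition balance. Its actual size and sign require a test on your hardware. Record both groups with the same gelled system and impedance criterion, and the slopes should then match, with only the offset differing. If both systems must be used, balance them across groups and record some participants with each. As planned, no statistical adjustment can separate diagnosis from electrode type.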